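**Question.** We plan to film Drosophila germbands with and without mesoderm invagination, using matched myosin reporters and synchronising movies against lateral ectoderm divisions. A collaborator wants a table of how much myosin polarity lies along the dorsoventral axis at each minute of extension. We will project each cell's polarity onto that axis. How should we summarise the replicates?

**Model answer.** Staging differences might seem troublesome, but the divisions provide an independent clock.

The design resembles those in which a score misleads because an incidental trait also raises it. Invagination can rotate myosin-rich junctions towards the axis, imitating recruitment. Laboratories differ on this, so anyone claiming recruitment should check unprojected amplitude, its rate of change and alignment separately.

That error requires alignment to be incidental to the question. Our collaborator wants the polarity lying along an axis, and junctions that turn towards it really do increase that quantity. Projection is therefore correct. Average the projected values within each embryo at each minute, then tabulate group means and confidence intervals with embryos as the replicates.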